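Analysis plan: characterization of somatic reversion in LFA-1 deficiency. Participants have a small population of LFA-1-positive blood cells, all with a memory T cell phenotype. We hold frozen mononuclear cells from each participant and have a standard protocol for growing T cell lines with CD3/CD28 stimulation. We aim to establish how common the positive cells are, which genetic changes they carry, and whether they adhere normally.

All three endpoints will be measured in uncultured cells. Revertant memory cells can fail to divide with CD3/CD28 or phytohemagglutinin while deficient cells expand normally, so we expect nearly 0% revertants in finished lines. We will stain at thaw, sort positive and negative cells for direct sequencing, and reserve cells for small adhesion assays. Sorting cannot be expected to restore growth. Because the evidence comes from few patients, a division-dye assay with cell counts will precede any attempt at a revertant line. A negative line will not count against mosaicism.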